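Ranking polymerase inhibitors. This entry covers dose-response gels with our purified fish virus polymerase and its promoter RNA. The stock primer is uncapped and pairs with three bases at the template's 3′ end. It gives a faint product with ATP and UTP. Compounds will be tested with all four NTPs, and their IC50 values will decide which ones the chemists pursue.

1. Before dosing, identify the template base in the incoming nucleotide (+1) site from a structure, and end the primer opposite it. Deeper bases may be sequestered.
2. Without a structure, compare otherwise identical primers overlapping by two and three bases.
3. Test without the NTP matching +1, with it, and with all four. An overreaching primer can work weakly and then fail, probably because that NTP outcompetes it. Evidence is limited, so check your enzyme.
4. If the band disappears, shorten the overlap. IC50 fitting requires dependable uninhibited signal in the final mix.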